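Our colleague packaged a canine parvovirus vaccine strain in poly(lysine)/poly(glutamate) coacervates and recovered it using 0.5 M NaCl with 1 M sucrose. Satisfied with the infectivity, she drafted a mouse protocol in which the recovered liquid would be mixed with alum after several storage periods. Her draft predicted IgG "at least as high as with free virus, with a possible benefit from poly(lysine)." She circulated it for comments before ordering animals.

The prediction should be changed to lower IgG than with free virus, even for unheated material. The recovered liquid still contains both polypeptides, and they are more likely to hinder than help here. They may cover dominant epitopes while leaving receptor-binding sites usable, or take up space on the alum. The salt and sucrose could also affect the alum. An infectivity assay would miss all three.

Before starting the storage series, she should do the following.

1. Examine the recovered liquid under a microscope at injection concentration. This release solution can restore titer without dissolving all the coacervate. If droplets remain, measure antigen in both phases, since the droplets may be empty.
2. Measure antibody binding in solution to recovered and free virus at the same capsid concentration. Weaker binding would point toward masking.
3. Spin down the alum in each final formulation and calculate adsorbed fraction = 1 − (supernatant antigen / total antigen). Run a blank without alum, because droplets pellet too. Poorer adsorption with polypeptides would point toward competition.
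4. Most importantly, immunize with unheated material. Use free virus in buffer, free virus in release solution, that mixture with polypeptides, and coacervate-derived virus, all at equal antigen and alum doses. Neighboring groups estimate the effects of vehicle, polymers, and encapsulation. Include a polypeptide-only control. If practical, repeat without alum, as a remaining deficit would argue against alum being the whole explanation.
5. Assay serum dilutions against native virus. Report the coacervate-to-free ratio of geometric mean titers, and call the response preserved only if the lower confidence bound clears a preset margin.

If IgG falls short, she could try shorter or charge-patterned chains, or remove the polymers before adding alum. These fixes are untested and need their own antibody measurements. The prediction itself rests on little evidence and says nothing definite about fold loss or protection.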